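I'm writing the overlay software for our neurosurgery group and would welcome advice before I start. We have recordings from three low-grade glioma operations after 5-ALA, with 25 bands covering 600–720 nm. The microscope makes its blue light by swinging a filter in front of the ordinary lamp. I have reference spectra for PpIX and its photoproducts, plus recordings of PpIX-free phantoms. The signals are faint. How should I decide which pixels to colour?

Fit your references with nonnegative weights, alongside a constant and a linear term that are both unrestricted in sign. Don't impose the downward trend expected of autofluorescence. Filtered lamps leak white light, whose reflection can turn the background upward, and a model unable to follow it becomes less certain and may hide faint PpIX.

From each pixel's residual variance and coefficient covariance, calculate the 99.99% confidence half-width h of the PpIX weight a. Colour only where a exceeds h, with opacity 1 − h/a. Check that your blank phantoms leave no systematic residuals.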